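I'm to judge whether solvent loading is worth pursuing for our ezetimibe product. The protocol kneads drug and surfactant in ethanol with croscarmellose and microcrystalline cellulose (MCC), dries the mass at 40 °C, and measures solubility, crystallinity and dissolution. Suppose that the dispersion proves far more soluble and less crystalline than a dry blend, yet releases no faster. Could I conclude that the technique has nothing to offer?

The comparison changes two things at once, since it deposits the drug from solution and also puts the filler through that treatment. When a supporting powder is wetted and dried, its packing and surfaces may change too. Any effect on release is then added to that of the drug's new state, and could cancel it.

In this protocol, drying with MCC might conceal a real benefit from loading ezetimibe onto croscarmellose. Favourable solubility and crystallinity don't guarantee speed, so I could be rejecting a useful technique because of one processing choice. I can't take that for granted either, because drying with MCC accelerates some formulations and laboratories reach different answers.

I need a third preparation with the same composition as the dispersion. I'll load the solution onto about 2.5 parts croscarmellose alone, dry it for a day, and blend in the MCC afterwards, using 0.3–0.85 mm granules for both routes. This order can roughly double early ezetimibe release. Similar solubility with slower release from the batch dried with MCC would hint at a matrix effect, without proving one. I'll compare all three at ten minutes, and if adding MCC last beats the other two, I'll recommend solvent loading in that order.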